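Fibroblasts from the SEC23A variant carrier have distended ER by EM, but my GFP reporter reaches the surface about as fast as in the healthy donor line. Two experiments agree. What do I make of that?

My best bet is that both results are right, and the cells export most cargo normally but struggle with something they make in bulk. In fibroblasts, that is probably procollagen, which accumulates in the ER in SEC23A-related disease. I'd consider these explanations, in order:

1. The defect is cargo selective. A small reporter places much less demand on COPII than procollagen does, so you need to measure collagen export directly.

2. The culture conditions are causing the distension. Without ascorbate, procollagen folds poorly and collects in the ER even in healthy cells. Match passage and confluence, and give both lines 50 µg/mL fresh ascorbate daily for two or three days before repeating EM.

3. The reporter assay misses a modest delay. Late surface measurements can hide slower ER exit, so score Golgi arrival at 0, 10, 20 and 40 minutes after synchronized release. Compare low, medium and high expressers separately, using the same GFP boundaries for both lines and keeping the brightest healthy cells. The remaining COPII capacity may cope with modest loads, so a delay could show only in bright cells and be lost in the average.

The quickest test is to stain both lines for procollagen I and an ER marker such as PDI, with and without ascorbate. Include some reporter-expressing cells. Persistent procollagen in swollen ER, in a cell that delivers GFP normally, would strongly support selectivity. If ascorbate clears the swelling, the culture conditions were probably responsible.

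For kinetics, hold ascorbate-starved cells at 40°C for three hours, then shift to 32°C with ascorbate and 100 µg/mL cycloheximide. Fix at 0, 15, 30 and 60 minutes. Healthy cells should show clear Golgi procollagen by about 30 minutes. Back this up by blotting collagen I in lysate and overnight serum-free medium, with ascorbate present and loading matched by cell number.

If collagen export is also normal, check BiP and XBP1 splicing for ER stress, and compare the secreted proteins by mass spectrometry. Before attributing any difference to the variant, add two more donor lines, since primary fibroblasts vary considerably. Correcting the variant would be the strongest proof.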